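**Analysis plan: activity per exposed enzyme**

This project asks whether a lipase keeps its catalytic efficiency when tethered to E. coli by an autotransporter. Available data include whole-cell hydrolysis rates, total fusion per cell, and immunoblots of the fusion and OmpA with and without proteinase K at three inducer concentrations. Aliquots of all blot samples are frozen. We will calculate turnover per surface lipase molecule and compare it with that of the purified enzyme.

**Denominator.** Turnover depends on the number of exposed molecules, which raw band loss can overstate. In cells stressed by a fusion, protease may remove about half of the internal fusion despite near-complete OmpA survival. We will therefore first blot the frozen aliquots for soluble periplasmic SurA, separately at every inducer concentration.

**Decision rule.** F and S will denote treated-to-mock ratios for fusion and SurA. Conditions qualify only when F is below S beyond replicate variation. All others will be listed as lacking demonstrated exposure and receive no turnover value. Conditions with low S will be described qualitatively and repeated with weaker induction.

**Confirmation.** Qualifying conditions will undergo immunofluorescence without permeabilization, using surface and periplasmic reference strains.

**Calculation.** Exposed enzyme per cell will equal total fusion per cell multiplied by (1 − F/S). Turnover will equal the hydrolysis rate per cell divided by that amount.

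**Limitations.** This correction is unvalidated and assumes that internal lipase and SurA disappear equally. Protease-resistant lipase, or substrate reaching internal enzyme, would inflate turnover. Small differences from purified enzyme will not be interpreted.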